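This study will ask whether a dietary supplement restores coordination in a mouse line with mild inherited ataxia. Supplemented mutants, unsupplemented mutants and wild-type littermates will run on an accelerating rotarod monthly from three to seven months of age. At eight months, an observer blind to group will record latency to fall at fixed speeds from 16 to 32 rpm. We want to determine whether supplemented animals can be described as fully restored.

The final latencies will come from mice with five earlier rod sessions, and will reflect performance after that experience. Such data can look normal in impaired animals. Experienced Pgc1α SINE knockouts are indistinguishable from equally practised controls across the fixed-speed range, but show a deficit on an unfamiliar reversing rod. Its extension to our line is unproven, so we will adopt reversal testing as a first choice and check its sensitivity in the unsupplemented mutants.

In the week of the fixed-speed test, every mouse will repeat the accelerating protocol and receive its first two reversal trials. The rod will turn at 10 rpm and change direction approximately every 15 seconds, for a maximum of 300 seconds per trial.

We will average the two latencies for each mouse and estimate group differences with confidence intervals. All null results will be accompanied by the number, type and timing of previous sessions.

Matching wild types at fixed speeds will not by itself count as restoration. We will claim it only if, on the reversing rod, unsupplemented mutants are impaired and supplemented mutants both outperform them and match wild types within a margin set beforehand.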